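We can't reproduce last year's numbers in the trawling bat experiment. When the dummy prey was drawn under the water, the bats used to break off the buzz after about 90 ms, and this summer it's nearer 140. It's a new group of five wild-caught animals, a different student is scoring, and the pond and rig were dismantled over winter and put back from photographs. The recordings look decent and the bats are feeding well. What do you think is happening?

My best bet is that the rebuilt rig removes the prey later or more slowly, so the bats are reacting as quickly as ever to a cue that arrives 50 ms later. Photographs won't preserve line tension or pull speed, and at 0.5 m/s, just 25 mm of extra travel would explain the whole difference.

These are the causes I'd consider, likeliest first:

- The prey disappears later relative to your time zero. Slack, stretchier line, a higher dummy or a lower water level could each do it. Film ten to twenty pulls without bats at 240 frames per second or faster, with an LED marking the trigger, and time first movement and full submergence. Remove any slack and match last year's dummy height and pull speed as closely as your records allow.
- The scoring has changed. One student may start at first movement and the other at submergence, or one may count faint final calls that the other missed. Changed microphone position or gain can have a similar effect. Agree written definitions and run both years through one script.
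- The bats really differ. With five animals, one or two can move the mean, and experience with the task may matter. Plot each bat's median across sessions, and compare trials with similar bat distance at withdrawal, since removal timing affects how the buzz ends. A similar shift in all five points towards method.

Do the scoring check first, because it only takes an afternoon. Have the new student score about 30 of last year's trials, blind to the original values. If they get 140 ms, you have your explanation. If they get 90, move on to the rig while you still have the bats.

If both checks come out clean, report the two cohorts with bat as the unit of replication, noting that year and rig are confounded. Before dismantling again, record water depth, dummy height and pull timing, and save a reference video.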